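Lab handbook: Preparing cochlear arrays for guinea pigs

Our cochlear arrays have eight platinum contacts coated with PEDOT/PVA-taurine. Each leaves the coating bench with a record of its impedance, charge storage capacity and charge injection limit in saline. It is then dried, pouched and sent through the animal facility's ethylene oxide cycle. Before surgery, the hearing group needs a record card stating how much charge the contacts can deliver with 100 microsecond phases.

Fill in the card with a charge injection limit (CIL) measured after sterilisation and rehydration. Expect drying and ethylene oxide to lower it, even though the cycle is cool and the dopant is covalently bound.

1. Soak the arrays in buffered saline for 24 hours and record CIL, impedance and charge storage capacity, so that each array has its own reference.
2. Find CIL with charge-balanced biphasic pulses of 100 microseconds per phase. Subtract the immediate access voltage from the voltage at the end of the cathodic phase, because that resistive step is not electrode polarisation. Increase the current until the remainder reaches −0.6 V against Ag/AgCl. Then CIL = current × phase width / geometric area.
3. Dry, sterilise, aerate and fully rehydrate those arrays, and repeat everything identically. This is the essential step. Always include pulsing, since storage capacity can initially look intact when CIL has fallen.
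4. Take control arrays through drying and rehydration alone, to separate the effect of the gas.
5. Average the contacts within each array and calculate its after-to-before ratio, since no general correction factor exists. Set card values and tolerances from the sterilised arrays.
6. Insert test arrays into 0.6% agarose at 2–6 mm/s, measuring in place and after withdrawal. Expect little further change. Compare with the sterilised values so that insertion is not blamed for an earlier loss.
7. Inspect the coating, because detachment can accompany good readings. Agarose can miss failures that occur in animals, so favour low-swelling coatings, insert them dry and avoid reinsertion.
8. Recheck polarisation in the cochlea at the working pulse width, because saline cannot establish a safe limit in tissue.

Evidence for the drop is limited and its cause is unproven. Your ratios and controls will show what happens to these arrays.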